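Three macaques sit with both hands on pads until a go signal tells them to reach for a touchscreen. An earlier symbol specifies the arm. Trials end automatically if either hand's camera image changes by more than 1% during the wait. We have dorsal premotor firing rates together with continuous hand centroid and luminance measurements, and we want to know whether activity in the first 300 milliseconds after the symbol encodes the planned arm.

Let m be the hand measurements minus their values before the symbol. As a simple model, write a neuron's rate as r = p + b·m + noise, where p is instruction-related activity independent of movement and b captures sensitivity to movement commands or feedback.

Subtracting right-arm from left-arm averages gives Δr = Δp + b·Δm. Reading Δr as planning therefore assumes that b·Δm is negligible. The abort rule merely bounds m. It neither makes Δm zero nor limits b, so a brief twitch can yield brief tuning even when Δp is zero.

If motion is independent of instruction, however, no classifier can reliably predict one from the other. This gives the test. Fit a linear discriminant to m on accepted trials, across cue and delay windows, and compare cross-validated accuracy with shuffled-label accuracy. Because Δm depends on individual habits, test each macaque separately.

Where decoding succeeds, the two terms remain confounded, although b could be zero. Where it fails, check whether early Δr persists, and rest planning claims there. Isometric contraction lies outside m and requires electromyography.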